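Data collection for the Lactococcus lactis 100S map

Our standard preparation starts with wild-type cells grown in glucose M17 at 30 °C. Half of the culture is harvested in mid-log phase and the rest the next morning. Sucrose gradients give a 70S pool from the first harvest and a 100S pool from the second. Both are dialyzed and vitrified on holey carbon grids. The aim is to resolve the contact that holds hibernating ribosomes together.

1. Screen both pools, and collect on each that shows dimers. This matters most, because the mid-log 70S pool can look as dimer-rich as the 100S. Monomers carrying a dimer of long hibernation promoting factor (HPF) probably capture vacant ribosomes after fractionation.
2. Use an HPF deletion strain for any dimer-free control. Scoring wild-type 70S as background would write off usable particles.
3. Tally dimers (D) and monomers (M) by hand in some images from each pool. Calculate 2D/(2D+M), the fraction of ribosomes paired on the grid, because the evidence comes from one protocol and yields may vary.
4. Compare automatic picks with your annotations, and switch to manual picking if they fail. The sparse center of a dimer throws picks off.
5. Verify a consistent 30S–30S interface, since crowding also puts ribosomes side by side.
6. Classify both sets jointly, retaining source tags. Merge them if the classes draw on both, since that supports their being the same structures.
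7. Refine under a soft mask around one ribosome or subunit, because rotation between partners smears the full map.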